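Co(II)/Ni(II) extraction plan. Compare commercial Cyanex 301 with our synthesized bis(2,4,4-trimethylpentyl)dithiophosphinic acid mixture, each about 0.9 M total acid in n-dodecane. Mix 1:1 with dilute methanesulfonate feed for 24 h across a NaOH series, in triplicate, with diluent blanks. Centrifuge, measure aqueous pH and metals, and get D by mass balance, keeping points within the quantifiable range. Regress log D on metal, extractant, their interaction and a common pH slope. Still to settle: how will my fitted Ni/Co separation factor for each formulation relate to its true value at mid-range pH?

The fitted Ni/Co separation factor should approximate the true mid-range value for each formulation. Its logarithm is the metal coefficient for the reference extractant, and that coefficient plus the interaction for the other.

The common pH slope could distort this if the metals released different numbers of protons on extraction. However, both are divalent, both formulations contain the same active acid, and extraction as the neutral bis-ligand complex releases two protons. With extractant in large excess and a weakly complexing anion, all four slopes should be near 2. Least squares also places each line through the centre of its own data, so a slope error matters only as one moves away from that centre. As a rough example, a slope error of 0.2 at a distance of 0.3 pH units shifts log D by 0.06, or about 15%.

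The straightforward reading holds. At mid-range pH, the fitted factors should lie close to the true values for these contact conditions and give a fair comparison of the two formulations.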